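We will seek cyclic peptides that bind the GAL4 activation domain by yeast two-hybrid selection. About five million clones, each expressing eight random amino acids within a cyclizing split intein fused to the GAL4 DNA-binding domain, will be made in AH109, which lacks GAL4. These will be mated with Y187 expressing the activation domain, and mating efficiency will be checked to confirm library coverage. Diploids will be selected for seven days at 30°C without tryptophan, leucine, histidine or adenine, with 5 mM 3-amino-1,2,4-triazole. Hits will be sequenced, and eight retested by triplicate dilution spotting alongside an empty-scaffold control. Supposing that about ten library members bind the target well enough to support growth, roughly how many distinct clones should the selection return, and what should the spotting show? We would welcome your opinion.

Two-hybrid selection rewards anything that activates transcription at the reporter promoters. Here the random peptides are attached to the DNA-binding domain, so a peptide that is itself an activator needs no partner.

Would such peptides be common enough to matter? Short acidic and hydrophobic sequences often activate transcription in yeast. Even a rough, conservative frequency of one in 10,000 to one in 1,000 gives 500 to 5,000 clones, against ten true binders. Adenine selection and 5 mM 3-aminotriazole remove weak activators, but stronger ones turn on both reporters.

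Expect hundreds to thousands of distinct clones, overwhelmingly self-activators. All eight retested hits will probably outgrow the empty scaffold, yet quite possibly none will bind the target. That control cannot tell the two apart, because it lacks the peptide.

Remove self-activators before mating, for example by counterselection in a strain with a GAL4-responsive URA3 reporter, or replica-test the haploid library. Then spot every candidate with and without the activation-domain plasmid, keeping only those whose growth depends on it.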